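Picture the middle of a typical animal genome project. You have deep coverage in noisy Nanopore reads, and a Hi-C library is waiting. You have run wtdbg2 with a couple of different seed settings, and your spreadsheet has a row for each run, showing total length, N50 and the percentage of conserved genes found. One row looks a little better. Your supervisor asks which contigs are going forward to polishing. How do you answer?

Most people point to the better row, but a percentage cannot tell you which genes were found. Ordinary and homopolymer-compressed k-mers can assemble different parts of a genome successfully, so the loser may contain what the winner missed. Compare their BUSCO identifiers, and align them to see whether one continues where the other stops. If they complement each other, use quickmerge, with the more complete assembly as query. The product can surpass both in genes and contiguity. That is not guaranteed, so verify it at matched polishing, watching for extra duplication and excessive length.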